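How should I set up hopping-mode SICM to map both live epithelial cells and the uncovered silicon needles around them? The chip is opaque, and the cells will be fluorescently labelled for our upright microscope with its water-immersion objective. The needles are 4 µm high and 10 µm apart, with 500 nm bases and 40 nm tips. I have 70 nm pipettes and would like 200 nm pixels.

Finding cells on an opaque chip is the usual worry, but your fluorescence optics view them from above.

The harder matter is having broad and very steep surfaces in one image. A probe that senses obstruction responds well to a surface facing it, but can overlook one it merely skims, probably because the current stays above the setpoint.

Approached from overhead, your cells should appear, while the bare needles, with walls about 3° from vertical and tips narrower than the aperture, would probably leave empty floor.

To keep sharp needles from vanishing, aim the pipette more squarely at their walls. Set it and its hopping axis about 33° above the chip, which can also fit beneath a water-immersion objective. Use hops exceeding 7.4 µm, increased for taller cells, and expect shadows of about 6 µm. Rotate the data into substrate coordinates. This rests on limited experience, so verify your aperture, setpoint and pixel size on a known array.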